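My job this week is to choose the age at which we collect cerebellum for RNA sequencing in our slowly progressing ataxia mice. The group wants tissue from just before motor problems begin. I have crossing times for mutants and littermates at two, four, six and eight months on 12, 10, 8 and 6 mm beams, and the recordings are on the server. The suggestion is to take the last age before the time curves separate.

That choice assumes a mouse with a normal time has no symptoms. But a mildly ataxic mouse may already be crawling at a walker's pace, and I would then be sequencing symptomatic tissue under the wrong label.

Before picking an age, I will have the recordings coded and sort every attempt. Stepping on top with the belly raised is a walk, dragging or clasping is a crawl, and a fall, jump or rescue is a failure. For each mouse, age and diameter, I will divide walks by all attempts. I can then compare how many mice walked most trials using Fisher's exact test, at 0.05/4 within each age, and read times and slips by style. Every beam matters, since the earliest change could be on the intermediate ones or the thinnest.

Masking has been shown in just one line and results elsewhere are mixed, so I will time our crawls against our walks on matching beams. I will also check weight and strength. My candidate age is the last before style, failures, slips or times diverge.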